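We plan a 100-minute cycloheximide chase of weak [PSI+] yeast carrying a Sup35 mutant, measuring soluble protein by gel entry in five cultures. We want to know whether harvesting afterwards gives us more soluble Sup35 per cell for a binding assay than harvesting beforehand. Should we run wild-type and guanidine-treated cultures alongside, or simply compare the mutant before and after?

Shrinking aggregates can contaminate a centrifuged supernatant, but you are measuring gel entry, so that needn't trouble you.

You will be reading a pool that is filled and drained at once, and such a reading misleads when it is taken for the rate of filling. Aggregates go on capturing monomer after translation stops, so soluble Sup35 normally falls in a weak variant. Someone testing for enhanced disassembly could dismiss a flat result that really reflects extra release. They would need the wild-type ratio as their reference, and guanidine to restore the decline.

You, however, are asking how much protein is available. Capture may well occur, but recaptured protein is unavailable to your binding assay, so the net amount is exactly what you need.

Take the simple comparison. Load equal cell equivalents after incubation in 2% SDS at 53°C, and divide soluble after by soluble before for each culture. Harvest after the chase if that ratio is reliably above 1, and otherwise harvest beforehand.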